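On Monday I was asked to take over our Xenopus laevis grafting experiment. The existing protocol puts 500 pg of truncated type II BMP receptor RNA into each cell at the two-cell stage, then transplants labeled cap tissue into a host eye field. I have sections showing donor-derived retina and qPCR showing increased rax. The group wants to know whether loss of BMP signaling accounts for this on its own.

The sections cannot answer that. At this dose, the receptor may leave about half of BMP activity while removing most Activin/Nodal–Smad2 activity. Blocking both promotes retina, so I could be giving BMP too much credit. Above all, phospho-Smad2 has to set my upper dose.

I'll inject 0, 30, 60, 125, 250 and 500 pg per cell, aiming for three clutches. Because phospho-Smad2 is faint in caps, I'll use phosphatase inhibitors and load 20–75 µg of protein. If necessary, a parallel series, control included, gets 50 pg of Smad2 RNA per cell. Those caps must neither elongate nor induce eye-field genes without inhibitor. My reference for Smad2 inhibition will be 100 µM SB431542, since 200 µM also hits BMP signaling.

At stage 15, I'll probe phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control. The fraction of activity left equals the treated phospho-Smad/loading ratio over its matched control ratio. Totals should be flat across doses. Epidermal keratin should drop, and if controls express brachyury, a fall would suggest Smad2 inhibition. Missing mesoderm markers won't prove specificity.

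I'll pick the dose that inhibits BMP most while phospho-Smad2 remains within control scatter, accepting partial blockade. There may be none, and then I must find another reagent or write this up as dual inhibition. I'll also measure both pathways under 10–20 µM dorsomorphin, staying clear of 30 µM, which can reduce Smad2 activity, and 40 µM, which kills cells.

The grafts then need four groups: control, BMP inhibitor, SB431542 and both. If SB431542 adds nothing, I'll check whether Smad2 was already suppressed.

These doses rest on thin evidence and labs report differing outcomes, so I need to confirm them here. If we only wanted retinal tissue from caps, I'd happily block both pathways. Elsewhere I'd first compare eye-field expression and retina formation with and without Activin/Nodal inhibition, because continued dual blockade can repress eye-field genes in adherent human embryonic stem cells.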